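Reaction mixtures often do more chemistry than we ask of them, leaving close relatives of the product to be taken for the real thing.

Lipid researchers use a bee venom enzyme to clip one fatty acid from phosphatidic acid. Some product can also lose its phosphate, probably to a contaminating enzyme. If that phosphate carries the radioactive label, the resulting lipid is invisible, and a mixture looks pure.

Enzymologists routinely give iron-dependent enzymes extra iron. If the product has a ring containing an oxygen–oxygen bond, the supplement can replace it with an isomer, probably by breaking that bond. In each case, a trusted ingredient seems to bring a second activity along with it.

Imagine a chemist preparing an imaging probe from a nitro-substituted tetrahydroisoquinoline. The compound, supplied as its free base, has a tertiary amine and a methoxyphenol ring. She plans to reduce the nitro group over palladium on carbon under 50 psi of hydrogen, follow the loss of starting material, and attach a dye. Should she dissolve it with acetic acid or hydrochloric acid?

Her trusted ingredient is the acid. Like the extra iron, it is there to help, and it meets a molecule with a second sensitive site. As in the lipid digest, vanishing starting material would say little about purity. She could end up putting her dye on two different amines.

There is a specific reason for suspicion. Another basic phenol, the morphinan 7′-nitronaltrindole, can acquire a chlorine atom when hydrogenated this way in HCl buffer, probably on its phenol ring. That is surprising, because palladium and hydrogen often remove chlorine. The mechanism is unknown, and her compound may behave differently.

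Acetic acid with the free base avoids supplying chlorine, so she should start there. To learn whether HCl is acceptable, she can reduce a few milligrams in each acid and compare them by positive-ion LC-MS. Chlorination should appear as a separate peak 34 Da above the amine, with an isotope partner two units higher and a third as strong. She should look for that pair before blaming any impurity on over-reduction.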